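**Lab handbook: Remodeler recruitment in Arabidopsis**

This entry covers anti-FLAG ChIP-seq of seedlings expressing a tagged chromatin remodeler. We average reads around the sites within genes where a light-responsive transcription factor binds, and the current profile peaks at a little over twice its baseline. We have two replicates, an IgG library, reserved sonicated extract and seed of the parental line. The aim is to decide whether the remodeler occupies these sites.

A ChIP read count reflects both how much soluble DNA a locus supplies and how efficiently the antibody captures it. Factor-bound sites can supply extra DNA, probably because open chromatin fragments and is recovered more readily. That alone can double or triple the signal. Deduplication and mappability correction leave the bump intact, and IgG may be too sparse to show it.

1. Sequence the reserved extract as input, matching the ChIP protocol and depth. The bias must be measured in these seedlings, since mismatched input gives unreliable ratios.
2. Deduplicate each replicate, pool, and count each read once at its midpoint. Treat input identically so that processing adds no differences.
3. Pair each site with an unbound position in the same transcript, equally far from a corresponding landmark. This controls for position, though not for chromatin.
4. Sum ChIP and input reads per bin at test sites (Ct, It) and controls (Cc, Ic), widening sparse bins. Plot all four to expose input bumps or dips.
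5. Plot Ct/It and Cc/Ic, then calculate R = (Ct/It)/(Cc/Ic), which cancels library sizes. Values near one mean no detectable enrichment beyond input, although a few sites could still be occupied.
6. Run Fisher's exact test on [[Ct, It], [Cc, Ic]] per bin. To establish a local peak, also compare the center with two flanks of equal combined width.
7. Shuffle site labels, keeping each site's ChIP and input together, until the fraction of bins with P < 0.01 settles. If it clearly exceeds 1%, the threshold needs tightening.
8. Check that a known target stays enriched, showing that normalization preserves signal.
9. If R exceeds one, exclude an input dip, then require the enrichment to vanish in anti-FLAG ChIP of the untagged parent. Active promoters and highly transcribed genes can exceed input without the target, and IgG can miss this.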